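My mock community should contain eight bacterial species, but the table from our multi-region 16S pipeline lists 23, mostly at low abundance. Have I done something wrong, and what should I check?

Probably not, as low-abundance extras are common. If all eight species appear in roughly the expected proportions and the extras total under about 1%, the run is likely fine. The quickest check is to compare the fifteen extra names with your expected species, other samples and blanks.

Close relatives of mock members are the likeliest finding. Sequencing errors, chimeras and differing 16S copies can split one organism across several names, especially when regions are classified separately. Check primer trimming, quality filtering and chimera removal, then BLAST the reads behind the biggest extras. If they match an expected species equally well, report them as one group. Also check that the pipeline combines evidence across regions rather than listing every region's hits.

Extras that are abundant in your other samples suggest index misassignment or well-to-well carryover, which unique dual indexes and careful plate handling reduce. Organisms such as Ralstonia that also appear in blanks suggest reagent contamination, so use more template or fresh reagents.

Then use the mock to set an abundance cutoff, starting around 0.1%, and require support from at least two regions. Confirm that all eight survive and apply the same rules to your samples, accepting that some real rare taxa will go. If an unrelated extra remains above about 1%, repeat with a fresh mock aliquot and a blank.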